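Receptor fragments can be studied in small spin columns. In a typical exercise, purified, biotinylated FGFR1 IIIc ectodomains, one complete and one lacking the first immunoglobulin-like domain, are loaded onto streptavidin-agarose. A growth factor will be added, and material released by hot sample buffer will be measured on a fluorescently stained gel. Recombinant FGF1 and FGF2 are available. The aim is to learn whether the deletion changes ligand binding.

Choose FGF2, although it is more basic. FGF1 can bind strongly to streptavidin-agarose itself, and hot sample buffer releases this ligand too, making different fragments look alike. Incubate each column with 5 µg FGF2 for one hour at 4°C. Wash with buffer containing 0.3% Nonidet P-40, then PBS. Give a column of empty resin identical ligand and washes. These conditions rest on limited evidence, so confirm that this column retains much less ligand than the complete ectodomain column. Then subtract its signal and divide by the amount of captured fragment.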